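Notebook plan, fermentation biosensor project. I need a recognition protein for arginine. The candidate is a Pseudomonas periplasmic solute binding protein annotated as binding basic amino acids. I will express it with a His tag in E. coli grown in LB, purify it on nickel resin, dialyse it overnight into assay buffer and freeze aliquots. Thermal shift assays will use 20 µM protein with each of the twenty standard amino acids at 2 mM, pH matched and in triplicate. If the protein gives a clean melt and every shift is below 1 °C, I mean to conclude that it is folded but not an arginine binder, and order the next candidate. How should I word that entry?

We should ask what a flat result could hide. At 2 mM, arginine would saturate any site tight enough to interest us, and binding proteins of this family usually gain several degrees when they close around a ligand. Matching the pH removes the obvious artefact from adding a basic amino acid, and triplicates should resolve a one-degree change. A clean melt also argues against serious damage from the tag or from freezing.

What the melt cannot tell us is whether the site started empty. We are making the protein in cells full of amino acids, and nothing in the purification unfolds it. These proteins can carry a ligand through a nickel column, and overnight dialysis may remove little, because released molecules are recaptured before they escape the bag. Our reference curve could therefore belong to an already loaded protein.

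Would that really erase the shift? Carried-over arginine would supply at most about 20 µM, so adding 2 mM should still raise the melting temperature if binding and unfolding stay near equilibrium. That makes a flat result meaningful evidence against binding. However, these melts are often irreversible, and if the trapped ligand leaves only as the protein unfolds, extra arginine in solution may do little. A different, much tighter occupant could also suppress the response. The other nineteen amino acids would not expose either case, since they could all read flat for the same reason.

Emptying the site addresses both possibilities, and costs about a day with protein we already have, much less than starting another candidate.

We should write: "Folded as purified; no amino acid shift of 1 °C or more at 2 mM; site occupancy unknown." A true negative is more likely than not, but retained ligand remains a risk. Before ordering, we unfold one aliquot on nickel resin with guanidine, wash, refold and retest arginine. If it melts cleanly and still does not shift, we record "no detectable arginine binding" and move on.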